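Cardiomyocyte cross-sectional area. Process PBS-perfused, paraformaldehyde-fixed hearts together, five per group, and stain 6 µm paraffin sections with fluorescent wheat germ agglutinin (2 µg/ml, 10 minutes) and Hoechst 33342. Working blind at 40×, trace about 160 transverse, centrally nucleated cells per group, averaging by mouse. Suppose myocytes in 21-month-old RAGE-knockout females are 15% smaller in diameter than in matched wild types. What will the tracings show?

Your tracings measure area, which scales with the square of diameter if cell shape stays similar. A diameter ratio of 0.85 therefore gives an area ratio of about 0.72.

One thing that could disturb that ratio is the state of the tissue. Paraffin processing shrinks cells, and hearts perfused with PBS without deliberate diastolic arrest can fix at different degrees of contraction. To erase the difference, though, these effects would have to inflate knockout areas by nearly 40% relative to wild type. With the hearts collected alike and processed together, shrinkage should largely cancel, and contraction should mainly add scatter between animals.

Section angle is the other consideration, since oblique cuts enlarge profiles. A tilt of 20 degrees adds only about 6%, and even 30 degrees adds about 15%. Choosing transverse profiles with central nuclei limits this error and avoids tapered cell ends, while wheat germ agglutinin marks the boundaries in both groups. There is little reason to expect a genotype bias approaching the size of your effect.

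Your 160 cells amount to about 32 per mouse. If cell areas vary by roughly 30% within a heart, each mouse's mean will have a sampling error of about 5%. With a rough overall variation of 10–15% between mouse means, the expected difference is about two to three standard deviations, which five mice per group would probably detect.

You should see smaller profiles in the knockouts, with mean cross-sectional area about 28% below wild type. For illustration, a wild-type mean of 300 µm² would correspond to about 217 µm² in the knockouts. Individual cell sizes will overlap considerably, but the per-mouse averages should be clearly shifted downward.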